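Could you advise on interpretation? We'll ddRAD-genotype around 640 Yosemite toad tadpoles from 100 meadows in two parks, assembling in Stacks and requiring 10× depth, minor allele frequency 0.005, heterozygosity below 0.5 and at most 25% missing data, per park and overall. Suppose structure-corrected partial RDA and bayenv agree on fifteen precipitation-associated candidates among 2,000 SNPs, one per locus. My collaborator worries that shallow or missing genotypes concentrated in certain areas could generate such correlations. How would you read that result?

Uneven data quality could create a climate association if it shifted allele frequencies in a consistent direction along the precipitation gradient. Agreement between partial RDA and bayenv would not exclude this, because both use the same genotypes. The question is how much bias can survive the filters.

Shallow sequencing mainly causes heterozygotes to be called as homozygotes. If the 10× minimum applies to each genotype, the chance of sampling only one allele is about 0.2% with balanced reads. PCR duplicates and calling thresholds raise that figure, but the errors fall largely in both directions. A convincing association with about six tadpoles per meadow would need frequency shifts of roughly tens of percentage points, far beyond this effect.

Missingness has somewhat more room to act. The per-park limit prevents a locus from being largely absent in one park, although gaps could still cluster in certain meadows. Gaps caused by poor libraries are mostly unrelated to the allele carried, so they reduce precision without creating a cline. Bayenv accounts for the smaller allele counts, and mean imputation for RDA generally weakens associations. Restriction-site dropout is allele specific, but it would have to be common, linked to the scored SNP and aligned with precipitation after structure correction. That could affect an occasional locus, but is unlikely to explain most of the fifteen.

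The result is best read as fifteen credible candidates for precipitation-associated variation, with geographic gaps in coverage an unlikely general explanation. For each, it is worth checking depth and missingness against precipitation, looking for heterozygote deficits and confirming that the trend persists in well-genotyped meadows. Any supported by only a few copies of a rare allele deserve less weight, since the 0.005 threshold admits about six or seven copies, possibly from one sibling group. Those that hold up remain candidates for linkage to selected variation, with adaptation itself still to be demonstrated.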